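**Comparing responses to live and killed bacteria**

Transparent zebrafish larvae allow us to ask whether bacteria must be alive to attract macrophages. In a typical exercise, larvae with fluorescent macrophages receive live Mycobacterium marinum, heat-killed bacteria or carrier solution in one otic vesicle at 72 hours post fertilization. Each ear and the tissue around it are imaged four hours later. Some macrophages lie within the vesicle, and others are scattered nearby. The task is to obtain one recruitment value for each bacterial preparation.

Check the age at injection before drawing a counting boundary. In larvae injected at four days, macrophages pass into the vesicle less readily and accumulate around it. Counting only the interior then understates the response and can conceal differences, so the surrounding tissue must be included.

These larvae were injected at 72 hours, or three days. At that stage recruited cells enter well enough for the vesicle wall to serve as the boundary, and the ordinary anatomical count is appropriate. Scattered cells nearby are no reason to enlarge the region, since macrophages normally live in the tissues of the head.

Code the images so that the scorer cannot tell the groups apart. Follow the wall through each stack and count every macrophage inside once, taking care with cells that span several slices. Average the counts for each group. Subtract the carrier mean from each bacterial mean to allow for resident cells and those drawn by the needle wound. The two remainders are the recruitment values, and they should be compared along with their uncertainties.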